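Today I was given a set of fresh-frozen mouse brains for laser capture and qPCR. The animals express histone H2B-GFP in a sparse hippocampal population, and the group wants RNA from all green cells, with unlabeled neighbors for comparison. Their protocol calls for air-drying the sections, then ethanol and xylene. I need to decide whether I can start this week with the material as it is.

These samples come from thawing a thin frozen section onto a slide, drying it, and lifting out whichever cells still glow. Trouble arises when the fluorophore is soluble, because it apparently drains through membranes broken by freezing and thawing. With cytosolic EGFP or tdTomato, I would pilot fresh embedding and keeping sections frozen until rapid dehydration. If I had to recognize dendrites, I would ask for a multipass transmembrane fusion such as ChR2-YFP.

Here the GFP is attached to a histone and held in chromatin, so it is not free to wash out. Every green cell counts, so a nucleus tells me all I need. I see no reason to change either the mice or the protocol.

I will section at 10–12 µm, allow five minutes of drying, and run the usual 75%, 95% and 100% ethanols for 30 seconds apiece, followed by a minute of xylene. After my routine look at the first slide, I will gather 100–300 somata per sample, lyse within the hour, amplify, and compare reporter mRNA with the neighbors.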